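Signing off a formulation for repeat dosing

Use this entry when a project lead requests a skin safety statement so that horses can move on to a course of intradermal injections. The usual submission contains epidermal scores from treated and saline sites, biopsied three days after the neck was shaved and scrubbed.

1. Check control slides for ulcers first. Shaving and scrubbing can leave microscopic ulceration and inflammation days later, even in normal-looking horse skin.
2. Compare prepared, uninjected skin with untouched skin, because this isolates preparation injury.
3. Blame the formulation only for ulceration exceeding the prepared controls, since they share its background.
4. Withhold epidermal clearance if controls are ulcerated, even when scores match, because that damage can hide treatment effects.
5. Request pilot biopsies with gentler preparation before repeating, because no reliable resting period is known.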